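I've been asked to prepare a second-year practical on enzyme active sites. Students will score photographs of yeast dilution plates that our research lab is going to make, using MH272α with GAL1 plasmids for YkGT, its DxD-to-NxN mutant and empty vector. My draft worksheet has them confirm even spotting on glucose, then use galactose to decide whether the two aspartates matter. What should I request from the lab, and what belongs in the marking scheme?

An answer key written from my draft would expect a rescue on galactose that students will never see. Neither form of YkGT lets this strain grow there, so the class would decide that the aspartates don't matter. They would also mark down the glucose plate as badly spotted, since wild type reduces growth without induction while NxN grows. That contrast is the active-site lesson I want.

I'll request fresh transformants kept in selective glucose medium, matched to an A600 of 1.0 and diluted in fivefold steps. All three should be spotted at 4 µL on each sugar and photographed after three to five days at 30 °C. I'll also ask for a blot after brief induction, so students can judge whether the mutant grows better merely by making less protein.

The worksheet will give the matched densities as evidence of equal loading. Students will first confirm vector growth, then compare wild type with mutant on each plate. One mark goes to recognizing that two empty galactose rows leave the question unanswered. Full marks go to using the glucose difference, together with comparable protein levels, to conclude that inhibition there requires catalysis.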